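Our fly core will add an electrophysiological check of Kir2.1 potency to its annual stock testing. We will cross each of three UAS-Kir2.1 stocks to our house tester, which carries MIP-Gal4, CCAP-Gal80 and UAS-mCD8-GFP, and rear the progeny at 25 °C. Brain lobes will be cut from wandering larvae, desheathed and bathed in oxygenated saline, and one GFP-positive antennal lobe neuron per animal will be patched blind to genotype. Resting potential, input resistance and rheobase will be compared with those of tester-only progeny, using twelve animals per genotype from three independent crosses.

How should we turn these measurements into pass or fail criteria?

Potent Kir2.1 should pull the resting potential towards the potassium equilibrium potential, lower input resistance and raise rheobase. These need to be read together, since a poor seal or damage during desheathing also lowers resistance, but usually depolarizes the cell. Requiring hyperpolarization keeps such injury from passing as potency.

The channel will also be made wherever else MIP-Gal4 is active. Silencing the MIP cells that express CCAP could disrupt moulting and leave you recording weakly expressing survivors, but CCAP-Gal80 should protect those cells, so I think that risk is small. Gal80 reaching the recorded neuron is no great concern either, because it would suppress the GFP by which you choose the cell. Cutting off the lobes should largely spare local antennal lobe processes, and the controls undergo the same dissection. Channel that is made but retained inside the cell would give little electrical effect, which is properly counted against the stock.

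Rheobase is the awkward measurement, because the best-silenced cells may never fire. Dropping them would make a strong stock look weak, so they belong in the data as exceeding the largest current step. If resting potentials have a standard deviation near 6 mV, twelve animals per genotype would estimate a difference to within about 5 mV. That should expose a substantial loss of function, though probably not rank similar stocks, and the exact cutoffs are a matter of judgement.

Keep the design and fix the rule before unblinding. Pass a stock if, relative to concurrent tester-only progeny, its median resting potential is at least 8 mV more negative, its input resistance is at least 30% lower and its rheobase is at least doubled, with all three crosses shifting in the expected direction. Fail it if it meets none of these thresholds, and report anything between as inconclusive.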